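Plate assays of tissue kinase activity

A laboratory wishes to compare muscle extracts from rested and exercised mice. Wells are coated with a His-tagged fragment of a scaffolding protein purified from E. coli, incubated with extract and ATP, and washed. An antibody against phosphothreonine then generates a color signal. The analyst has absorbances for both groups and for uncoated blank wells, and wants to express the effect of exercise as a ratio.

An uncoated blank misses any phosphate that arrives on the substrate itself. Bacteria can phosphorylate a recombinant protein that lacks a kinase domain, and the antibody binds regardless of who supplied the phosphate. The resulting signal makes inactive extracts look active and pulls ratios toward one. Few data show how widespread this is, so each lot needs its own test.

Compare wells coated with mock-treated and phosphatase-treated fragment, without extract. A lower signal after treatment, at equal coating, reveals existing phosphorylation. In that case, incubate the bulk protein with untagged alkaline phosphatase until the signal reaches a floor, unless the kinase depends on a priming phosphate. Recover the fragment on Ni-NTA so that no phosphatase enters the assay, exchange the buffer, and coat every plate from this lot.

Some signal may survive, so give each extract matched wells stopped at time zero. Working within the linear range, calculate net signal = A(end) − A(zero). Form the exercise ratio only from these net values, and report their difference instead if the rested value is near zero.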